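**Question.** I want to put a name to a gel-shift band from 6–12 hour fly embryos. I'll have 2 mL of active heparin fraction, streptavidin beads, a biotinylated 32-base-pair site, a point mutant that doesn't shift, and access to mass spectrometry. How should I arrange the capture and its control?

**Best answer.** You'll be fishing with a solid, and solids catch things through sheer numbers of weak interactions. In dilute buffer, for example, DNA beads built to extract lead also take up cadmium, while control beads take up lead.

Your beads will similarly collect unrelated proteins, and the mutant ones will collect some factor. A simple side-by-side pull-down can therefore hide your protein in background and make it look like a contaminant.

Cross the beads instead. Add poly(dI-dC), trying 15 µg/mL first. Put 1 mL on mutant beads and 1 mL on wild-type beads for an hour in the cold, then move each supernatant to fresh beads of the other kind. That preclears both and drains factor from the control. Evidence is limited, so confirm that only the final wild-type eluate shifts your probe. Elution may take 1 M KCl. Submit that fraction and its matching control.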